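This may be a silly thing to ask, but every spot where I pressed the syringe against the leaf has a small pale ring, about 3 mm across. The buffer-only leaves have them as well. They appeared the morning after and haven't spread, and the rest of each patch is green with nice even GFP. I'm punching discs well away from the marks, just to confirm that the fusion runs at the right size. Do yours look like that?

Those rings are normal, and it's a sensible thing to ask. The syringe tip bruises a few cells where it seals against the leaf, leaving a pale mark of its own size. Since they also appear with buffer alone and aren't spreading, there's no reason to suspect your construct.

Carry on punching from the green, evenly fluorescent tissue, freeze the discs promptly, and include a buffer-only sample on the blot. Expect the fusion at your protein's mass plus about 27 kDa for GFP. For fainter marks next time, support the leaf with a fingertip and press just hard enough to seal.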